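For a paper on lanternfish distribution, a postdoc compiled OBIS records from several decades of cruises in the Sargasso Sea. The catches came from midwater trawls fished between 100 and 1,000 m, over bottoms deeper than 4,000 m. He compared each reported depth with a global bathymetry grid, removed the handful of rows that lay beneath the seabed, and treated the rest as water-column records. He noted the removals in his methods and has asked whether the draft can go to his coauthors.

The cleaning is appropriate, and the draft can go.

The question for a reviewer is whether valid samples could lie close enough to the bottom for this rule to reject them. That is a serious concern in pooled shelf data containing grabs, dredges, and bottom trawls. There, something like half of the records with depths may fall beneath the grid, plausibly through modest errors in position or depth. Such data call for a tolerance, flags in place of deletion, and a separately reported contour check.

These nets stayed at least 3,000 m above the seabed. Neither cell averaging nor an ordinary navigation error would close that distance, so a row that plots beneath the bottom almost certainly contains a gross mistake, such as an extra digit or a wrong coordinate. Removing it is right, and there is no benthic group to be depleted.

Rejection rates are inconsistent from one compilation to another, so the count in the data at hand is always the thing to check. His is tiny, as expected, and he has already documented it.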